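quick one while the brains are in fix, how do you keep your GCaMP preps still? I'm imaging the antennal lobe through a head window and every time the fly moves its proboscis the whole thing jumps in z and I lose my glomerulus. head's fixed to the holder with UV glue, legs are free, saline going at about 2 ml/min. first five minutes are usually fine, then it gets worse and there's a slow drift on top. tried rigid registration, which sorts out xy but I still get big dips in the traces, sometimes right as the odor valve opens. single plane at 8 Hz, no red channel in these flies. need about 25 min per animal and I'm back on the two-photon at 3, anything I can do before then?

Glue the proboscis. Push it gently into its retracted position and fix it with UV glue or low-melting wax, keeping the antennae and palps clean and dry. If the brain still pulses, cut muscle 16, which runs between the antennae and back through the brain. Restrain the legs too.

The drift could be settling or temperature, so bring the saline to room temperature, check that its level stays steady and perfuse for ten minutes before imaging. Recenter against a reference image between trials.

Before 3, try one spare fly with blank valve switches. If it still jumps, look for a pressure kick and balance the airflows. For leftover motion, take three to five planes about 3 µm apart. Exclude out-of-plane frames from your existing traces, since those dips can mimic inhibition.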